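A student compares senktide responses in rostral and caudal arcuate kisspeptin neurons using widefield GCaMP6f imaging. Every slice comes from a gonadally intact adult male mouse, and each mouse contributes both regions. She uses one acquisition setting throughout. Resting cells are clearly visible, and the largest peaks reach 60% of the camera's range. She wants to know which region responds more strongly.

Resting fluorescence in these neurons can rise severalfold after gonadectomy, even with a constitutive promoter.

Question 1: When does that threaten a recording?

It does so when illumination chosen for intact tissue is reused on gonadectomized tissue, whose responses may saturate the camera.

Question 2: Does that apply here?

It does not, because every mouse is intact. Her peaks also stay within range.

Question 3: How should she proceed?

She should keep her setting, subtract background, calculate (F − F0)/F0 using resting fluorescence as F0, and compare regional averages within each mouse.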